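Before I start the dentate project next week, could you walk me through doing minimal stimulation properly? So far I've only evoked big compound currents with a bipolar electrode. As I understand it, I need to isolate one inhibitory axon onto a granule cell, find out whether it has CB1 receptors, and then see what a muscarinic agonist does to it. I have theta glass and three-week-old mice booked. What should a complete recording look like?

Aim for a stable, all-or-none IPSC, test it for CB1 with depolarization-induced suppression of inhibition (DSI) or a brief agonist pulse, then apply the muscarinic agonist. DSI reverses within about a minute, whereas long cannabinoid applications linger.

1. Hold at -70 mV with a high-chloride internal containing 0.1 to 0.2 mM EGTA, since heavy buffering weakens DSI. Add 10 µM NBQX and 50 µM AP5.
2. Fill theta glass, with a 2 to 5 µm tip, with ACSF. Search the inner molecular layer for CB1-positive axons, or the granule layer for mostly negative ones, using 0.1 ms pulses.
3. Raise intensity until responses appear abruptly. Accept constant latency and unchanged success amplitude and failure rate over roughly 20% more current. Otherwise, reposition. Work mid-plateau.
4. Collect at least 50 baseline sweeps, with paired pulses 50 ms apart every 10 seconds.
5. Step to 0 mV for five seconds, sampling every two seconds before and afterward. Repeat three times. Alternatively, with submerged 300 µm slices at 10 to 12 mL/min and 32°C, apply 1 µM WIN 55,212-2 for just two minutes, comparing the averaged dip with equally long baseline windows. So brief a pulse can wash out in about five minutes without antagonist. Continue only once baseline returns. Recovery is uncertain in mouse dentate, so pilot it and include carbachol-first controls.
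6. Apply 5 µM carbachol for five minutes, wash for 15, and recheck threshold, because altered excitability can mimic release failures.
7. Finish with 1 µM WIN to a plateau, especially if step 5 was negative, then change slices.

Average with failures included, and reject series resistance changes above 20%. Carbachol itself mobilizes endocannabinoids, so repeat in 2 µM AM251 to isolate direct effects. If single axons prove elusive, use paired recordings.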